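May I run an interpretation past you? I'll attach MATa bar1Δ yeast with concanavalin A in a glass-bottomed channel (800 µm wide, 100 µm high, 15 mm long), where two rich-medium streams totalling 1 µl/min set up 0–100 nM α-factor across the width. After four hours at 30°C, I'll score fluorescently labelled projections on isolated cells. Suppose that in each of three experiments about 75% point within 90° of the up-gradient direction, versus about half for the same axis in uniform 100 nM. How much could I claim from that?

The first alternative I'd consider is steering by flow. Your mean velocity is about 0.2 mm/s, giving a wall shear stress of roughly 0.01 Pa, which is very gentle for attached, walled cells. Flow also runs perpendicular to the gradient, so an upstream or downstream preference would split evenly between your two scoring halves. To produce 75%, it would need a strong sideways component, which your uniform control at the same flow should reveal.

I'd also check that the gradient survives the channel. Transit takes about 70 seconds, during which α-factor diffuses roughly 200 µm, enough to broaden the interface without mixing the full width. Continuous supply and the absence of Bar1 help maintain it. Cells near 100 nM will have nearly saturated receptors and may orient poorly, but that would dilute the bias rather than create it.

You could reasonably claim that these cells reproducibly bias projection growth up an α-factor gradient, which is positive chemotropism. The 75% is an average over the positions scored in this device. An endpoint at four hours won't tell you whether projections emerged correctly aimed or turned later, which would take time-lapse imaging.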